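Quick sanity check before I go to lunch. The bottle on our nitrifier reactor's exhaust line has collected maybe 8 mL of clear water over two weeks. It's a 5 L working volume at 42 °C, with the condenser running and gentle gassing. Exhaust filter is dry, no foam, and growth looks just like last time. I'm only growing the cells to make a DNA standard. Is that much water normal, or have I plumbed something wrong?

That's normal, and nothing you describe suggests a plumbing mistake. Gas leaving a 42 °C culture carries about 55 mg of water per litre, so even 50 mL/min moves roughly 55 mL in two weeks. The condenser returns most of that, and a little drops out in the cooler tubing beyond it, which is what the bottle is there to catch.

Your 8 mL is under 0.2% of the working volume, so there's no need to top up, and it won't affect your DNA standard. Just keep the bottle below the exhaust outlet and the tubing free of sagging loops so that the filter stays dry. At this rate you can probably leave emptying it until harvest. Enjoy your lunch.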